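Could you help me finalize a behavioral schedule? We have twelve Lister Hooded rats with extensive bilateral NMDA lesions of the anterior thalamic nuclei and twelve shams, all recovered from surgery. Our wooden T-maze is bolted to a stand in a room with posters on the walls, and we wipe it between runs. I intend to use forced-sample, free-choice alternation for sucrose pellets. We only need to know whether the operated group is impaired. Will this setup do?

Yes, it will. A fixed maze becomes a concern with partial manipulations, such as chemogenetic inhibition, where a rat may cover a modest deficit by recognizing the look or feel of the arm it just visited. Those experiments need a pretrained condition with the maze rotated between runs. Your rats have extensive permanent lesions, which usually impair alternation even with all those cues available. Leave the maze bolted down and run the standard task.

1. Introduce your approved food restriction, and habituate the rats until both groups readily eat pellets in both arms. Have a colleague code the animals so that testing is blind.
2. Schedule about twelve sessions of eight trials. Use four left and four right samples per session, with no more than two consecutive samples on one side.
3. For the sample, block one goal arm, release the rat from the stem, and let it eat in the open arm.
4. Carry it back to the start, wipe as usual, and remove the barrier. Keep the delay near 10 seconds if feasible, and identical for both groups.
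5. Release the rat with only the opposite arm baited. Score its choice by a fixed rule, such as all four paws entering an arm, and record running time.
6. Check that shams perform well above 50%, and look for group differences in speed or refusals that could complicate interpretation.
7. Verify the lesions histologically, using inclusion criteria set without reference to the scores.
8. Analyze accuracy with group as a between-subject factor and session block as a repeated factor. Report the group difference and its confidence interval. If the difference is nonsignificant, calculate a Bayes factor before describing performance as spared.

Lower accuracy in the lesion group will answer your question about impaired alternation, although it will not identify which kind of spatial information the rats have trouble using.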